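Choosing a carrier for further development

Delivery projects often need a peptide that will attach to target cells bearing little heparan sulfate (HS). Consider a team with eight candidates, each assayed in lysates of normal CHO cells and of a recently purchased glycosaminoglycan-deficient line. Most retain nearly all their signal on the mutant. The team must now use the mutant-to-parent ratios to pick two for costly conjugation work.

Before ranking anything, stain both lines with an anti-HS antibody at the passage assayed and look for positive mutant cells by flow cytometry. Such cells can overtake even a new stock within weeks, pushing every ratio towards one and making HS-dependent carriers look suitable. Lysates cannot reveal them, and too little is known about their prevalence to assume their absence.

If the culture is mixed, subclone at 0.5–1 cell per well and remeasure the candidates on negative and positive siblings, restaining that day. Choose carriers only from ratios obtained with uniformly negative mutant cells.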